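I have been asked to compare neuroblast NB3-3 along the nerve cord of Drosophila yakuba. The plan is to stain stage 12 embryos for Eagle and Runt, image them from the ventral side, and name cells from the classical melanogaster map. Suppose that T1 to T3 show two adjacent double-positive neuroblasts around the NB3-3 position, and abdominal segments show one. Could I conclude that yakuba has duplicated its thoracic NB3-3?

That would treat matching markers as proof of identity, in a setting where nobody has shown me that they are exclusive. Unrelated cells often share markers, and so get merged under one name. I remember that OX40-Cre, trusted as a T cell tool in mice, also acts in epidermis, so that skin defects can pass for immune ones.

My second cell could likewise be a different neuroblast, and I would be announcing a duplication that never occurred. Even melanogaster has five Eagle-positive neuroblasts per thoracic hemisegment at stage 12, against four abdominally. Its extra cell, provisionally NB3-4, lies in the expected NB3-3 position, and neither Eagle nor Runt separates the two.

I only suspect the same of yakuba. I will add Msh, validate that stain in this species, and run melanogaster alongside. If the pattern is shared, the medial cell should be Msh-positive, and I will name only its Msh-negative lateral neighbour NB3-3.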